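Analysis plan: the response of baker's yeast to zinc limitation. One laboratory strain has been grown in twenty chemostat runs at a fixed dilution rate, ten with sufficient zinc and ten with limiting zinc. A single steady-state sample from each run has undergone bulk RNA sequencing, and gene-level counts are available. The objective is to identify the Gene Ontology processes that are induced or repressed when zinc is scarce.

The permutation scheme for gene-set enrichment analysis (GSEA) will be fixed after two diagnostics and before any enrichment results are viewed. Tightly controlled clonal cultures may show little dispersion, in which case signal-to-noise increases with transcript abundance. Phenotype permutation then yields spurious enrichment regardless of generous replication, because permuted data lack the extreme scores of abundant, changed genes.

First, dispersions will be estimated from unnormalized counts with edgeR. Second, signal-to-noise, (μ1 − μ2)/(σ1 + σ2), will be calculated after median-of-ratios normalization and displayed as boxplots across 1,000-gene abundance bins. Bias is defined as progressive broadening that persists above several tens of counts.

If bias is present, the primary analysis will be preranked GSEA of all expressed genes, using signed scores, the unweighted statistic and gene-set permutation. Phenotype permutation will be retained if the profile is flat and dispersions are predominantly above 0.1.

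Leading edges will be reviewed for reliance on a few abundant transcripts. Because gene correlation inflates preranked significance, and neither scheme is established as better overall, camera results will accompany all principal findings.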